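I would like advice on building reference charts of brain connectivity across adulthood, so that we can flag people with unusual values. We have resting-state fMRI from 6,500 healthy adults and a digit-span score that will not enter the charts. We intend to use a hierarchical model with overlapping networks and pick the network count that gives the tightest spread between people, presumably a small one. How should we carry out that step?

Fit both 25 and about 120 modes with stochastic PROFUMO, and select by cross-validated prediction of digit span. Your proposed rule could mislead you. In large adult cohorts, it is the bigger fit that can make people's connectivity far more similar. That may reflect losing spurious edges, but it may reflect shrinkage toward the group prior, which could make unusual people look ordinary.

As reasonable but unproven defaults, smooth to 5 mm FWHM and use Fisher-transformed partial correlations with a Tikhonov parameter of 0.01. Confirm that the added modes are non-empty and non-artefactual in both the group and individuals. Classic PROFUMO can lose all but about 40, and changing version may not be enough. Pair the maps and include all edges among matched and added modes.

Because your charts depend on spread, regress both map sets onto split halves of held-out scans without the connectivity prior. Compare consistency and identification of individuals, across all edges and within matched modes. If the gain disappears or identification declines, give the tighter spread no credit. Chart the fit that predicts best.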